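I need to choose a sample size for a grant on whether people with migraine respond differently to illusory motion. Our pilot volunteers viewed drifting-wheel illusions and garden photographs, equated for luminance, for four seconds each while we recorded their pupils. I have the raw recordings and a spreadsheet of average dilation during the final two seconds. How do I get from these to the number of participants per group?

Rebuild the spreadsheet first, because your sample size depends on the outcome you score. Illusions can provoke a constriction that starts within half a second and soon reverses. Your final two seconds would miss it, so you could fund a study that overlooks the response of interest. That window suits a hypothesis purely about sustained arousal.

1. Subtract the prestimulus baseline and average all four seconds. Each person's illusion-minus-photograph difference is the primary outcome.
2. Prespecify secondary outcomes: means for each half, and the slope of diameter against time at approximately 400-650 ms. These timings are not well established, so check your pilot curves, particularly if the images brighten the screen.
3. Calculate the between-person standard deviation, s, of the new outcome, and choose the smallest worthwhile group difference, d. For 80% power at two-sided 5% significance, you need about 16s²/d² people per group. Repeat for the slope.

Budget for similar-looking wheels that do not drift, matched in contrast and spatial frequency, along with motion ratings and gaze checks. Otherwise, a group difference might simply reflect sensitivity to contrast.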